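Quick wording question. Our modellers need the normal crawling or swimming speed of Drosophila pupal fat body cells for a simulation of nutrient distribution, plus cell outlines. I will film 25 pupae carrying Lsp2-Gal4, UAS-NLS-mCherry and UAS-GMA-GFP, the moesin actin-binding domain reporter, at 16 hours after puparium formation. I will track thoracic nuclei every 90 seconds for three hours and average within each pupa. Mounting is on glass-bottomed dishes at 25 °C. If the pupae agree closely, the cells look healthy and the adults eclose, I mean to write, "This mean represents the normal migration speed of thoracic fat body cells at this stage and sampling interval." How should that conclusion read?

The word I have to justify is "normal". Tracking a fluorescent nucleus gives normal speed provided the nucleus follows the cell and the labelling leaves the motor alone. Over three hours, nuclear movement should represent these large cells reasonably well. Sampling every 90 seconds misses small turns, but the sentence already specifies the interval, and averaging within each pupa gives me the right unit of replication.

I am less comfortable about the motor. GMA is useful for outlining cells because it binds cortical actin, and it is generally treated as harmless in epithelia and haemocytes. That depends on the reporter occupying little enough of the cortex to leave its mechanics unchanged. Here Lsp2-Gal4 drives strong expression from the third larval instar, giving the protein time to accumulate, and the cells propel themselves by cortical actomyosin contractions. An abundant moesin fragment could alter filament turnover or compete with the proteins that link cortex to membrane. I do not know that it does, but it sits on the very machinery whose output I am measuring.

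Would the proposed checks reveal that? All 25 pupae carry the reporter, so they could agree closely on a shifted speed. Slower cells could look healthy, and eclosion hardly requires them to travel at their usual rate. Eclosion does reassure me about gross damage from mounting and illumination, and 25 °C is standard. Nuclear mCherry has no comparable route to the cortex, and since tracking needs only that label, removing GMA costs the speed measurement nothing.

I would write, "This mean represents the speed of thoracic fat body cells expressing GMA-GFP and NLS-mCherry at 16–19 hours after puparium formation, at 25 °C, sampled every 90 seconds." A reporter effect is unproven, but plausible enough that I would withhold "normal". For the modellers' normal speed, I would film siblings carrying only the driver and NLS-mCherry under identical conditions, keeping the GMA pupae for outlines.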